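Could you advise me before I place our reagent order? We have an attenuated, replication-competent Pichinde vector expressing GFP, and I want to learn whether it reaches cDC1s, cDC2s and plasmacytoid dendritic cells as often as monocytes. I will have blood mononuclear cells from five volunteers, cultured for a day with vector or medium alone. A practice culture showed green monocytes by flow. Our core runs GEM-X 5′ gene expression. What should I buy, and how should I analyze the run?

Buy the ordinary kit and leave its oligo-dT primer unchanged. Pichinde RNAs lack poly(A) tails, which makes custom primers look necessary, but oligo-dT picks them up anyway. After a day at a multiplicity of one, something like a third of monocytes should register.

1. Enrich HLA-DR-positive cells and load generously, since 3,000 enriched cells yield only dozens per dendritic subset. Sequence at least 30,000 reads per cell.
2. Give the core a human reference with NP, GP, L, Z and GFP coding sequences added as annotated genes. This is essential, because their default reference leaves vector reads uncounted. Use it for controls too.
3. Score any cell with a vector count as positive. Report positives over total for each volunteer and subset, and separately report depth-normalized NP among positives.
4. Confirm clean controls and mainly myeloid signal. Tighten the cutoff if exposed lymphocytes or empty droplets show appreciable background.
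5. Compare host expression in positive, exposed negative and control cells within each subset.

These calls can miss infections and do not prove productive ones. Revisit primers only if counts stay poor in clearly green cultures.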